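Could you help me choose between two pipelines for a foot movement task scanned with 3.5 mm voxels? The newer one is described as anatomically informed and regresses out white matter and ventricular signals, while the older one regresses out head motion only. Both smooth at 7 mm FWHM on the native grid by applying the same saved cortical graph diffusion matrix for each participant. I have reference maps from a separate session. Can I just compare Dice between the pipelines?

Yes, you can. Equal FWHM misleads when one smoother stops at cortical boundaries and the other spreads through the volume, because the first averages fewer voxels and may score better just by doing less. Your pipelines apply the same matrix on the same grid, so their averaging is identical and a Gaussian matched on noise reduction would add nothing to this decision. Threshold both sets of maps by the same rule, calculate Dice against the separate session, and report the mean within-participant difference with its confidence interval. Any reliable difference reflects the nuisance regression.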